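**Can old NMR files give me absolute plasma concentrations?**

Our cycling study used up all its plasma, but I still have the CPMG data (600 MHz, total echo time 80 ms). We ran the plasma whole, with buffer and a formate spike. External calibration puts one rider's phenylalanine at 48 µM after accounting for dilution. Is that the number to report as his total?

**Accepted answer:** It is probably low. Rapid, reversible protein binding weakens CPMG peaks, but also widens them, so your files record the loss.

Measure phenylalanine and formate half-height widths in each spectrum and in a matched protein-free solution. From phenylalanine's plasma width, subtract its protein-free width, then subtract formate's plasma-minus-solution difference to remove shimming effects.

At your settings, the empirical estimate is total ≈ measured concentration × (1 + 0.567 × leftover width in Hz). If 0.55 Hz remains, report about 63 µM as a linewidth-corrected estimate. Give every rider and resolved metabolite its own factor.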